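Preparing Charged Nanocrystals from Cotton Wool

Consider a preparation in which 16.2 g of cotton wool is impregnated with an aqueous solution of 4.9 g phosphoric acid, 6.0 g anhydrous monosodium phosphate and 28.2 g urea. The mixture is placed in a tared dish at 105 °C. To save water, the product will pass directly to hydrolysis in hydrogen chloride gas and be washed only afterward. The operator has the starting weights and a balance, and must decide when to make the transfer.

The transfer is timed by mass loss. Dryness comes much too early, since a night of heating probably leaves over half the urea. Such material may be perfectly white, yet it blackens permanently within moments of meeting HCl gas at room temperature. Urea or its breakdown products appear responsible, although the mechanism is unestablished.

First calculate the expected endpoint:

Final mass / initial dry solids ≈ 1 − (urea mass / initial dry solids).

Here this is 1 − 28.2/55.3, or 0.49, with a small addition for retained ammonia. Heat with ventilation and plot the measured ratio at intervals. Evaporation is followed by a linear decline as urea decomposes, and finally by a slower tail as labile products break down. Remove the dish when this tail is almost level, typically after two to three days. Loading and geometry affect the time, and higher temperatures shorten it at the cost of cellulose degradation.

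Blend the solid and condition it to about 6% moisture. Confirm that a small sample resists blackening before hydrolyzing the whole batch at about 1.1 bar for four hours.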